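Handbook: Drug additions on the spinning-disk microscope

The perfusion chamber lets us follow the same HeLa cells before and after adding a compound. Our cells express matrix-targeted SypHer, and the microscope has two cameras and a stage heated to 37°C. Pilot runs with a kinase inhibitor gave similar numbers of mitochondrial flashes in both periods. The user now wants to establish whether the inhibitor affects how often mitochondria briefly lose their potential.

Flash rate equals depolarization rate multiplied by coupling, the share of depolarizations that produce a pH response. A drug that doubles one and halves the other leaves the count unchanged, even within one cell.

1. Keep 4 nM TMRM in both perfusates so that switching does not wash out dye. Acquire TMRM and SypHer simultaneously at 1 Hz or faster.
2. Mark sudden, reversible dips exceeding noise using only the TMRM camera, because starting from flashes hides uncoupled events. Mitochondria that dip together count once.
3. Open the SypHer images, verify focus, and look for brightening above noise within about a frame of each onset. Ignore recovery times, since potential can lag.
4. Compare dips per minute and the fraction with a flash separately between periods, since they can move oppositely. Aim for 60–200 dips per condition across three or more experiments.
5. Assess cell health, because early apoptotic stress reduces coupling.

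Experience elsewhere is mixed, so first verify on this instrument that about nine in ten pretreatment dips, or more, carry a flash.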